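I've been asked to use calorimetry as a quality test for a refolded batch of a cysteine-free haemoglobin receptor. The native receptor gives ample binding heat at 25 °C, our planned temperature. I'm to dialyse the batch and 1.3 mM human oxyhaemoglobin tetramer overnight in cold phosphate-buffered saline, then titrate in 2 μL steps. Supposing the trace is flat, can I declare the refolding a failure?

The standard objection is that binding might happen to produce no heat, but the native receptor's signal at this temperature answers that. I'm less comfortable that my test reagent sits around before use. Anything still able to react or rearrange may no longer be the reagent I think it is. Crystallographers find this when an isolated protein dimer reverts to a mixture in the fridge and won't crystallise any more.

My reagent makes oxidants as it sits, and these probably spoil the binding surfaces. Millimolar oxyhaemoglobin dialysed overnight without reductant can give no signal with a good receptor, even at 4 °C. I might discard a properly folded batch.

I couldn't blame the refolding, then. I'll dialyse both proteins with fresh 1 mM β-mercaptoethanol, since a late addition may not undo anything, and subtract a haemoglobin-into-dialysate run. I'll also test native receptor against that same protected haemoglobin, and count a flat trace against the batch only if this control binds.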